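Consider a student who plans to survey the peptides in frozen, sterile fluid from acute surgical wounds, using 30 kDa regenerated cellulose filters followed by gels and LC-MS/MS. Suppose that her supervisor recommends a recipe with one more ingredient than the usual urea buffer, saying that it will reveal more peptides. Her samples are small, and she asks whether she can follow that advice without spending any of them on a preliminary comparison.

If the ingredient is RapiGest at 0.05%, she can. In this fluid and with this membrane, urea on its own leaves a gel with few bands and a reduced list of identifications, whereas including RapiGest enriches both. Her samples fall squarely within the conditions where the advantage is established. The reason for it remains open, but she does not need the reason to choose a buffer.

The procedure is to dilute 100 µL of fluid with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, giving 6 M urea, with RapiGest at 0.05% of the whole. The mixture rests for 30 minutes at room temperature and is spun through a rinsed filter at 14,000 g for 30 minutes. A 100 µL wash with extraction buffer is added to the filtrate. One portion goes on a silver-stained 10–20% Tricine gel, and another is acidified and desalted for LC-MS/MS without digestion.

She should adopt the recipe directly and devote her material to full-volume replicates of it.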